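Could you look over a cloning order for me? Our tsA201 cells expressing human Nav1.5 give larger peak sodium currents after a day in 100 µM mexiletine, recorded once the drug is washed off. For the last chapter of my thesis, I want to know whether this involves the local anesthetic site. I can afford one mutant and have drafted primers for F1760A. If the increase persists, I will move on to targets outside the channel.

That experiment could send you away from the right site. F1760 dominates acute block, but mexiletine's chronic enhancement survives F1760A and disappears with Y1767A. Spend your money on Y1767A. In conformations the channel may adopt during trafficking, neutral mexiletine seems able to hydrogen-bond to this tyrosine without reaching F1760.

Transfect wild type and Y1767A in parallel, and divide each transfection between drug and vehicle for 24 hours. Wash, then record in about 15 mM external sodium for voltage control. Hold near −140 mV and confirm that both constructs are fully available.

For each construct, divide treated by vehicle peak current density. Wild type must exceed one for the test to mean anything, and Y1767A should sit near one. Test the construct-by-treatment interaction with cells nested within transfections, taking your sample size from pilot variance.

In the thesis, say that a lost response supports a binding requirement. The evidence for this residue is limited and includes no direct binding measurement, so check the mutant's baseline current and gating for other explanations.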